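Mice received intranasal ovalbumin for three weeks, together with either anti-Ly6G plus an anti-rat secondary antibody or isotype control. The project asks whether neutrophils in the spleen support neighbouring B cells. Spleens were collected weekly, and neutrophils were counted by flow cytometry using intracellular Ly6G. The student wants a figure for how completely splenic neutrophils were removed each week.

A neutrophil count is the sum of Siglec-F+ and Siglec-F− cells. If their fractional losses are a and b, total loss is fa + (1 − f)b, where f is the Siglec-F+ share in controls. In the nose, f is substantial and prolonged treatment may make a exceed b, although evidence is mixed.

These samples are spleens, where Siglec-F+ neutrophils are scarce, as staining a control can confirm. With f near zero, total loss is essentially b. Use totals as usual, reporting 100 × (1 − treated mean / same-week control mean) with a confidence interval.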